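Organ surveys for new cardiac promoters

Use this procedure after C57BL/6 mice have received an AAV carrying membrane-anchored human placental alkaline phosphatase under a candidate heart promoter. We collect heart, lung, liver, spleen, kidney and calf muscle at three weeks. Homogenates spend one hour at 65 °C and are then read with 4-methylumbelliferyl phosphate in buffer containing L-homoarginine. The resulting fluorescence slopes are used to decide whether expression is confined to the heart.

1. **Run every organ from several vehicle-injected mice in parallel.** Kidney can keep high endogenous phosphatase activity after both suppression treatments, making a specific promoter seem leaky. Neither blanks nor other organs show this. The evidence comes from small groups of males, so measure the level in your own animals.

2. **Fix a portion of each organ.** Staining it whole and in sections, beside vehicle and known positive tissue, gives an independent readout.

3. **Calculate treated minus vehicle means, organ by organ.** Use standard-calibrated enzyme per milligram of protein. Include confidence intervals, because noisy background can mask weak expression.

4. **Regard high kidney activity as probable background.** Accept renal expression only when staining or reporter mRNA supports an excess over vehicle. If both groups are similarly high and unstained, exclude kidney from the specificity comparison and say why. Without controls, record it as unresolved.

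5. **Test silent organs, especially liver, for vector genomes by qPCR.** Silence indicates restriction only where vector arrived.

6. **Name the capsid, route and dose in your conclusion.** Specificity may change with any of them.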